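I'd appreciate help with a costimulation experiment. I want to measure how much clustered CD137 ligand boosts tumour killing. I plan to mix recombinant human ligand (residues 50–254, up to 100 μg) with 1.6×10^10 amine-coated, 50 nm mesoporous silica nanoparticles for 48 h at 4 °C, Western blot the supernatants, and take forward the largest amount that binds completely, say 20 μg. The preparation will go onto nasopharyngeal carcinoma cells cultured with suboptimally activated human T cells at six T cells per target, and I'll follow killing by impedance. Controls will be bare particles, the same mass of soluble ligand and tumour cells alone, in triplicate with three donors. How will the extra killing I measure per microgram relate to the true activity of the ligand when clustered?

Check whether that much protein fits. Your particles have roughly 1.3 cm² of outer surface, enough for around 0.5 μg as a monolayer, and typical mesopores largely exclude ligand trimers. Twenty micrograms is therefore roughly forty monolayers' worth, about ten times the particles' own mass. If it all leaves the supernatant, most has piled up, precipitated or stuck to the tube. Buried or lost ligand counts towards your dose without reaching CD137, and none of your controls reveals this. Titrate loading from about 0.1 μg, or add more particles, and choose by activity. As planned, killing per microgram will probably substantially underestimate the activity of properly displayed, clustered ligand.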